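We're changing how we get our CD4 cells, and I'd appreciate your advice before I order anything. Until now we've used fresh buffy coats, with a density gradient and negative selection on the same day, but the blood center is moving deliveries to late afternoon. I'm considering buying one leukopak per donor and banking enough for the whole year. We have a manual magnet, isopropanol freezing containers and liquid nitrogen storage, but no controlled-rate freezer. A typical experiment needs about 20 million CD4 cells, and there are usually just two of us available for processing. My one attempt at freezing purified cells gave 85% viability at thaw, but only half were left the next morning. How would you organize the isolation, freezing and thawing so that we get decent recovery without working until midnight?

I'd buy the leukopaks, freeze PBMCs, and isolate CD4 cells after thawing. Arrange morning delivery and process one donor per day. Start with a partial pack, since a full one can fill 100 vials or more.

Prelabel the vials, skip the gradient unless red cell or granulocyte contamination is heavy, and wash twice, including a 120 to 200 g spin to remove platelets. Freeze 50 million cells per 1 mL vial in cold CryoStor CS10 or 90% FBS with 10% DMSO. Work in batches that reach the minus 80 within 10 to 15 minutes, and transfer to nitrogen the next day. Isopropanol containers are fine, but check you have enough slots.

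Budget four vials per experiment until you know each donor's yield. Thaw quickly at 37°C, dilute gradually into warm medium with DNase, wash, and do your negative selection. Rest the cells at about 2 million per mL for a few hours before activating.

Your overnight loss was probably delayed apoptosis, which viability at thaw misses. Trial this on one buffy coat first, counting live cells the next morning. If recovery remains below about 70%, try 5 ng/mL IL-7, provided your assay tolerates it.

If thaw days must be short, bank purified CD4 cells instead, allowing double the number, or buy them frozen.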